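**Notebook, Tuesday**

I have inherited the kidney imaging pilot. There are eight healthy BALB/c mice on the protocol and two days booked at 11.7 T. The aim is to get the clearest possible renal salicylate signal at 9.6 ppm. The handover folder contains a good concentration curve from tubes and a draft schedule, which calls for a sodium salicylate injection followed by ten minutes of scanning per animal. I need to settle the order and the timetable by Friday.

The signal arises when salicylate's saturated phenolic protons exchange into water and dim it. What I measure therefore depends on how much salicylate is in the kidney at that moment, whatever was in the syringe.

That makes me question the draft's agent. Aspirin has no such proton, but blood and liver esterases deacetylate it in minutes, a small delay on this timescale. If it distributes more favorably, it can beat its own product. For intravenous aspirin DL-lysine, I should expect a steeper climb and something like three times the renal contrast. Its looser binding to albumin is a possible reason, though an unproven one. The ratio is not firmly established either, so I will give four mice each compound at matched molarity.

The ten-minute slots must also go. Both agents will be barely visible at six minutes and will crest around 30–40 minutes.

My working order will be as follows.

1. I will confirm approval and tolerability with the vet, since roughly 240 mg/kg of aspirin is a lot.
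2. I will make fresh 300 mM solutions in sterile water, about 98 mg/mL for aspirin DL-lysine and 48 mg/mL for sodium salicylate.
3. Before dosing, I will take a B0 map, unsaturated M0 images and baselines at ±9.6 ppm, with a 6 µT, 3-second pulse and a 10-second repetition time.
4. I will give 100 µL by tail vein and switch between the offsets for 70 minutes.
5. I will convert each saturated signal, Mz, to ST = 1 − Mz(+9.6 ppm)/M0 and remove the average preinjection ST.
6. I will try a 20-image moving average against breathing artifacts, narrowing it if it flattens the upslope. Muscle should hardly move from baseline.

This will tell me which agent to keep. To say why it wins, I would need at least T1 correction and a lysine-only group.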